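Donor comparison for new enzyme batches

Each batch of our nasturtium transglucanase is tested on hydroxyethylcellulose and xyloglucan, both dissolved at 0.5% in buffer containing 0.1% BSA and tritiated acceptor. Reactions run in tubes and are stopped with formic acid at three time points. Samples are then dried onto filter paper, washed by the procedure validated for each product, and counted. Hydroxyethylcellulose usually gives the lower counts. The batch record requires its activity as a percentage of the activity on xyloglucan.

Use the ordinary calculation and leave BSA at 0.1%. That concentration becomes a concern when active enzyme must work on insoluble cellulose, where it probably binds to fibres and reaches few chains. Such assays need a BSA titration into the percent range and a measurement of retained enzyme. In this procedure both donors are in solution, and the paper enters only after the reaction has ended, so neither extra test is needed.

1. Check that both donors received the same enzyme dilution and acceptor concentration, at the same pH and temperature. Differences in these conditions would change the rates independently of the donor.

2. Subtract the matching enzyme-free blank from each count. A little unused acceptor survives washing, and this background distorts the weaker signal most.

3. Convert net counts into product using the acceptor's specific radioactivity, the counting efficiency and the established recovery for each wash. This places both donors on the same scale.

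4. Plot product against time and fit a slope for each replicate. If a plot bends, repeat with less enzyme or shorter incubations, because a slowing reaction understates the initial rate.

5. Divide the mean hydroxyethylcellulose slope by the mean xyloglucan slope and multiply by 100. Include the uncertainty from the replicates so that ordinary scatter is not mistaken for a difference between batches.

6. Enter the percentage with the donor lots, concentrations, temperature and BSA level. Later batches can be compared only under matching conditions.

7. Accept a lower hydroxyethylcellulose rate as the result for this assay, and write the donor's name in full. Shortening it to "cellulose" would imply a measurement on fibres, which this procedure does not make.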